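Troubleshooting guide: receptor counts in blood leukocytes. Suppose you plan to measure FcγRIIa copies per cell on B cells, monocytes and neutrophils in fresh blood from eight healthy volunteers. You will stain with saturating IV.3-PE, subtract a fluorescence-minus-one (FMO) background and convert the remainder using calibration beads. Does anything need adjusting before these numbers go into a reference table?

At saturation, IV.3-PE also binds FcγRIIb on B cells, so FcγRIIa counts can run high on cells carrying that receptor. An FMO tube contains no IV.3 and cannot correct this.

After Fc block, add unlabeled anti-FcγRIIb clone 2B6 N297Q at 10 µg/mL, starting with about 15 minutes on ice. Then add IV.3 without washing. Keep it saturating, or you will undercount FcγRIIa. This efficiently removes the B-cell staining while preserving the signal on FcγRIIa-rich monocytes.

Results differ between labs, so stain your cells with and without 2B6. Use the blocked tubes for your table by default.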